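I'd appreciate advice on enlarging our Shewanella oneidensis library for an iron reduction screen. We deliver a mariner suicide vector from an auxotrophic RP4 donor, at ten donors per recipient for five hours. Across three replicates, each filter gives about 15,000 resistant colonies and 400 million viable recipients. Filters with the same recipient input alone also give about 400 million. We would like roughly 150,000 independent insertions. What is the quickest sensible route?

Most people would repeat the working mating on more filters and pool the colonies, and that is the right choice here.

A tenfold donor excess does deserve one check. Ordinary suicide vectors lack entry exclusion, so donors can mate with the same recipient repeatedly and kill it. When that happens, viable recipients fall below the donor-free count, and expressing trbK from the delivered DNA can recover yield. Your recipients reach the same number with or without donors. There is no appreciable killing to prevent, so keep your vector and proceed as follows.

1. Grow donors and recipients as before, and wash both to remove antibiotics before mixing.
2. Set up fifteen filters with your present cell numbers, ratio and five-hour incubation. The minimum is 150,000 divided by 15,000, or ten filters. The other five allow for sibling colonies, repeated insertion sites and handling losses.
3. Include one filter of donors alone and one of recipients alone. Neither should give colonies on your final selection plates.
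4. Resuspend each mating and plate on the transposon's antibiotic, omitting the supplement that the donor requires. Avoid a long liquid outgrowth, which multiplies existing mutants and favours fast growers. Use enough plates to keep colonies mostly separate.
5. Plate dilutions with and without the antibiotic to confirm that edited and total recipient counts match your earlier runs.
6. Check a few dozen colonies by PCR for the presence of the transposon and absence of the backbone, so that you know they are true transposition events.
7. Scrape the plates, mix thoroughly and freeze single-use glycerol aliquots.
8. Sequence insertion junctions from one aliquot and count unique sites. If you fall short and each batch still contributes many new sites, add another batch of filters.

Recheck survival if you later raise the donor ratio or lengthen the mating, since your counts only cover the present conditions.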